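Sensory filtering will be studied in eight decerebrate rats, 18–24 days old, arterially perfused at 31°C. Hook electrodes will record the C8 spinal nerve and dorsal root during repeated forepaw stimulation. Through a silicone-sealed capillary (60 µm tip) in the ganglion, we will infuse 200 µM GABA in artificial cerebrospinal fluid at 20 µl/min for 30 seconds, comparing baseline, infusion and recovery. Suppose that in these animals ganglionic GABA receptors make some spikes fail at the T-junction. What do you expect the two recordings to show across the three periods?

The two electrodes lie on opposite sides of the T-junction. Spikes from the paw pass the spinal nerve electrode first, so failure within the ganglion removes them only from the dorsal root record.

Local pressure infusion comes largely from work on brain tissue, where it relies on the volume being small relative to the target, or on fluid having somewhere to go. The first condition is not met here, since the infusion totals 10 µl and the ganglion holds roughly a microlitre or less. Compression could therefore block spikes or provoke firing. However, the ganglion cannot retain that volume. Its interstitium is continuous with those of the nerve and root, its capillaries are leaky, and the tissue is exposed. Even with the entry point sealed, a third of a microlitre per second should mostly drain away, bathing the neurons as it passes. Mimicking the drug would require enough sustained pressure to block axons within 30 seconds, whereas compression block usually needs substantial pressure for minutes. Mechanical firing is easier to provoke, but would probably appear as a brief burst unrelated to paw stimulation. An identical vehicle infusion would check both effects, though neither is likely to dominate.

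Paired recording also relies on the spikes being afferent. The spinal nerve is mixed, and a decerebrate preparation can produce reflex motor output. If the ventral root is intact, that traffic adds to the nerve count and may fall slightly when sensory input is reduced. It cannot explain a selective loss of root spikes, and cutting the ventral root removes it.

At baseline, both sites should show stimulus-evoked firing, with some spikes possibly already failing. During GABA infusion, afferent firing in the spinal nerve should stay essentially unchanged while dorsal root firing falls partially, probably most among slow C-fibre units. During recovery, root firing should return towards baseline over roughly tens of seconds to minutes, with the spinal nerve remaining steady.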